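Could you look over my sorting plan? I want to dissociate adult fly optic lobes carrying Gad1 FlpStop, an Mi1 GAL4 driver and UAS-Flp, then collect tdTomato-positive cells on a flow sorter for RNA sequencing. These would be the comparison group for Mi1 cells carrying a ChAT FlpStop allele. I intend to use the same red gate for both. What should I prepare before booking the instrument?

Prepare a different gate, because this Gad1 allele leaves adult Mi1 dark despite GAL4 and Flp, whereas ChAT labels most of those cells. A sorter depends on the same reporter as a microscope. Add an independent UAS-GFP and count red among green cells in several brains per allele. If Gad1 is dark, cross it to nSyb-GAL4 with UAS-Flp and stain 5–7 days after eclosion, a sensible check not yet compared with others. Red neurons show that the stock works, though not whether Mi1 inverted. Sort both groups on green, and test inversion directly in the sorted cells.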